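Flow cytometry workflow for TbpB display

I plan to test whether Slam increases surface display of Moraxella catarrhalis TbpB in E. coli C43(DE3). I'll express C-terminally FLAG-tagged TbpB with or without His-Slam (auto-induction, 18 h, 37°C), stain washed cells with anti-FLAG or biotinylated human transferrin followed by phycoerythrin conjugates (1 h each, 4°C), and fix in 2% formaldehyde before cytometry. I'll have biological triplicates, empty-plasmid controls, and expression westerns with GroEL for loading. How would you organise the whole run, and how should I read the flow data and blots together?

Let's follow TbpB. It is made, exported, lipidated and carried to the outer membrane, where Slam should move it outside. Protein stranded along the way still appears on a whole-cell blot, but our probes only reach it if it is exposed.

Could FLAG disturb that route? The export and lipidation signals are N-terminal, and eight residues at the other end are unlikely to disrupt either lobe. Slam does recognise features in the C-terminal region, so some loss of efficiency is possible, but the tag would have to nearly abolish transport to change our answer. Slam-dependent transferrin binding would show both export and folding, so we only need untagged TbpB if that fails.

Could the probes get inside instead? Eighteen hours of membrane-protein expression can damage some cells. However, phycoerythrin is about 240 kDa and we fix after staining, so mimicking display would take badly broken envelopes in much of the population. That is unlikely, and a membrane-impermeant dye on an unfixed aliquot will flag gross damage.

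For the run, we grow empty-plasmid, Slam-only, TbpB-only and TbpB-plus-Slam cultures in triplicate with matched backbones and antibiotics. We harvest, normalise by optical density and split each for blots, anti-FLAG, iron-loaded biotinylated transferrin and conjugate-only staining. We stain, wash, fix and acquire with identical settings, recording median fluorescence and percentage positive. The matching blots get anti-FLAG, anti-His and anti-GroEL.

We expect both flow signals to rise clearly with Slam while TbpB relative to GroEL stays similar, which means increased display of functional TbpB. If total TbpB also rises, we ask whether the surface gain clearly exceeds it, since export can itself stabilise the protein. FLAG without transferrin binding suggests misfolding, while the reverse suggests a hidden or clipped tag. A negative result is only informative if both proteins appear on the blots.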